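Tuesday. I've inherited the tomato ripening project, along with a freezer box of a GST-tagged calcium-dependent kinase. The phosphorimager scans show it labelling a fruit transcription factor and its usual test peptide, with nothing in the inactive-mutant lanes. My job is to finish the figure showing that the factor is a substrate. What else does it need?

My first instinct is to run more replicates. But a GST preparation can consistently label something the bare kinase ignores, with the peptide looking fine and the inactive mutant blank either way.

So I'll cut the tag off half a batch, clear out the GST and protease, and mock-treat the other half. Both get tested on factor and peptide, at matched molarity in the linear range. After subtracting background, I'll divide factor signal by peptide signal. If that ratio holds, I can credit the kinase. If only the factor goes blank, I can credit only the tagged preparation.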